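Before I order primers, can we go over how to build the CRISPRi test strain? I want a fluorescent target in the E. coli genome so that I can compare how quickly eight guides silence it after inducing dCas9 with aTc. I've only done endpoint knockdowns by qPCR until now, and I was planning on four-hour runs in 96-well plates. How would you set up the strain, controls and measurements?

I'd integrate untagged sfGFP with a strong constitutive promoter and ribosome binding site at attTn7, flanked by terminators. Stable GFP fades only by dilution, so compare how quickly its production stops.

For a more visible drop, use mNeonGreen instead, built with and without the mild ASV degradation tag. mNeonGreen is sensitive enough that ASV can give a half-life of about an hour, while AAV or LVA can push a single-copy signal into background. This varies between labs, so check brightness and decay after translation arrest in both strains.

- Put tightly controlled, aTc-inducible dCas9 in the chromosome or on a low-copy plasmid, with constitutive guides on a compatible plasmid. Choose 20-base spacers beside NGG PAMs, pairing with the nontemplate strand early in the gene.

- Include a nontargeting guide, a GFP-free strain and medium blanks. Run every guide with and without aTc in three biological replicates, since leaky dCas9 can silence before you start.

- Grow 150 µL cultures in M9 glucose with casamino acids in black, clear-bottom plates at 37°C with shaking. Induce exponential cells at about OD 0.02 with 100 ng/mL aTc, protected from light.

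- Read OD600 and GFP (485/515 nm) every five minutes at fixed gain. Divide the smoothed slope of background-subtracted fluorescence by OD, then compare times to half the nontargeting rate, using only exponential growth. With ASV, compare fluorescence per OD instead.

Pilot one guide with an aTc titration first. If all eight later look identical, dCas9 accumulation may be setting the pace, and less aTc may separate them. Maturation blurs differences under about 15 minutes, so resolve close contenders with a qPCR time course.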